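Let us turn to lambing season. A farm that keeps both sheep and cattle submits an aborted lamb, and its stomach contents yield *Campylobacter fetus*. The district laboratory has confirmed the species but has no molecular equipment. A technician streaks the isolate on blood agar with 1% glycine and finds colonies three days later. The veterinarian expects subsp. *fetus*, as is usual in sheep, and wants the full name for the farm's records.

Require clear growth above 1.1% glycine before you write that name. Subsp. *venerealis*, including biovar intermedius, can tolerate up to 1.1%, so the technician's colonies could belong to either subspecies. Plate a standardized suspension on several concentrations, such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Growth at 1.2% or higher supports a presumptive identification of subsp. *fetus*. The evidence for this boundary is limited, so check it on your own agar with genetically typed strains. Meanwhile, tell the veterinarian that the subspecies is undetermined and that *venerealis* remains possible.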